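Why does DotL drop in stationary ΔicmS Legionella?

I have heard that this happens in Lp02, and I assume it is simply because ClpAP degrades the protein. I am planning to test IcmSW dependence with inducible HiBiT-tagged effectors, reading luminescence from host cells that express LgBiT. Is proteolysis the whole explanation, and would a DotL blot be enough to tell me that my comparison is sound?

DotL does fall in stationary ΔicmS cells while staying constant in wild type, so matching growth phases does not give a fair comparison. Export of independent effectors appears to fall too, by an uncertain amount.

The mechanism is less settled. The likeliest account is that DotL runs short, probably through ClpAP degradation, and that this limits export. However, effectors without their adaptors might instead jam the apparatus, with DotL loss following as a symptom. That is why an export control tells you more than the blot alone.

Your luminescence depends on the same transporter as any other reporter, so avoid the decline. Start induction in early exponential phase and harvest both strains roughly 2.5 hours later, in late exponential phase. Include tagged RalF, which is independent, and SdeA, which is dependent, and verify matching fusion levels. Subtract the luminescence obtained with a secretion-deficient strain, then divide mutant by wild type.

A low RalF value calls for your DotL blot, plus viability and strain checks. With RalF close to one and SdeA far below it, go ahead and classify your effectors.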